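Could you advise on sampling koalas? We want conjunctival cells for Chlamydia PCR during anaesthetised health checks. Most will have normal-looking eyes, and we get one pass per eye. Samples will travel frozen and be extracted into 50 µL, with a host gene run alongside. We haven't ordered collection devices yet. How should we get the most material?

With one pass at a small, tucked-away surface, it's tempting to buy whatever scrapes hardest. But recovery also depends on how much lining the tip meets, what stays on it and what comes off in the buffer. A stiff brush could loosen plenty from a koala's eye and still leave your tube short of DNA.

I'd start with a small flocked swab. In healthy cats it delivers about five to six times the host DNA of a cervical brush, despite being gentler, and better fit is probably part of why. Koalas may differ, so check by randomly assigning a swab to one eye and a brush to the other. Aim for about 28 animals after excluding inflamed or infected ones, use your real transport and extraction, and compare each animal's two host-gene Ct values. Keep the swab if it matches or beats the brush.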